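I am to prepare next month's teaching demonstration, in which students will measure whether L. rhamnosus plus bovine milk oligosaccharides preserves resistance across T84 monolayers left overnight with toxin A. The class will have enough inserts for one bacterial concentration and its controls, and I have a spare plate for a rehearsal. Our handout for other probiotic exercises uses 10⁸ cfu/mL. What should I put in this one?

Copying 10⁸ would show the class a failure, because this pair stops protecting above 10⁷ cfu/mL and works best at a starting 10⁵. I'll spend the spare plate on tenfold inocula from 10⁴ to 10⁸, with and without sugars, directly on the cells in antibiotic-free medium. I'll challenge them all and compare them with toxin-only wells. Bacteria alone would point me a hundredfold too high, and acidic medium won't rule a dose out. The handout gets the inoculum at which the combination preserves the most resistance, which I expect to be 10⁵.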